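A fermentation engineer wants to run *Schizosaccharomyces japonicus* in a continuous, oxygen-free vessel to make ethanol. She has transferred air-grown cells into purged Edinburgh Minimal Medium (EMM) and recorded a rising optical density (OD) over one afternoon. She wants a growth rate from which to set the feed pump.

Start with what the inoculum carries. Let each cell hold an amount L of lipids whose synthesis requires oxygen. After n anaerobic divisions, it holds about L/2ⁿ. While n is small, even an obligate aerobe such as *S. pombe* can divide, so the afternoon's rise cannot establish a sustainable rate.

It follows that measurement must come after dilution. Grow an anaerobic preculture in the same medium to the end of exponential phase, then reinoculate. Exponential growth obeys d(OD)/dt = μ × OD, which integrates to ln(OD) = constant + μt. The fitted slope is therefore the rate she needs.

Because *S. japonicus* uses hopanoids in place of sterols, μ can stay positive without added sterols, and can be near its aerobic value in EMM at 37 °C. Yet EMM outcomes vary inexplicably among laboratories, so μ must come from a pilot in her equipment, at her operating temperature.

To isolate the medium's effect, she should run EMM and yeast extract with supplements (YES), each with and without air, checking that anaerobic *S. pombe* stalls. Failure confined to anaerobic EMM calls for a tested substitute, either YES or buffered, supplemented yeast nitrogen base.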